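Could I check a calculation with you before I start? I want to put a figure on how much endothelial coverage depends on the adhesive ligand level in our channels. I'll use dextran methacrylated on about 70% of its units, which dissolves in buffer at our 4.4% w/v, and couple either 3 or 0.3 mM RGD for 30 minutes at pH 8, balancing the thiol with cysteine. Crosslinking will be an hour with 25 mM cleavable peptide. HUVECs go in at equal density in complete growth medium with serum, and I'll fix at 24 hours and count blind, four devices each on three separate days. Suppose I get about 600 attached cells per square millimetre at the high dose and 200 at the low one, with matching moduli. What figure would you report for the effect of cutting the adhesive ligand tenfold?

The arithmetic is 200 divided by 600, or one third, and the question is whether anything besides RGD contributes enough to change its meaning.

One candidate is serum protein adsorption. Methacrylate groups make dextran more hydrophobic, and adsorbed vitronectin or fibronectin could provide attachment independently of the peptide. To matter, that route would have to support a substantial share of the 200 cells at the low dose. For example, a background of 100 would make the RGD-dependent ratio fivefold. However, this polymer dissolves in buffer and forms a gel that is about 95% water, with its methacrylates spread along hydroxyl-rich chains. Such a surface is a poor substrate for a stable adhesive protein layer, so background attachment is likely to be small. It would also be similar at both doses and could not create the difference. A cysteine-only gel would measure it, but is not needed to report the observed change.

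A second candidate is competition between RGD coupling and crosslinking. The formulation contains roughly 150 mM methacrylate, against 3 mM thiol in the coupling step and 50 mM from a two-cysteine crosslinker. There is ample excess, cysteine equalizes the consumption, and the matching moduli support equivalent networks. The coupled fraction should also be similar at both doses, preserving approximately the tenfold ratio.

The figure to report is a threefold reduction, or about 67% fewer attached cells at 24 hours, when the RGD input falls from 3 to 0.3 mM. That is a loss of about 400 cells per square millimetre, with the interval calculated across the three days. It is best labelled attached cell density, since covered area also depends on spreading, and it applies to these two doses in serum-containing medium.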